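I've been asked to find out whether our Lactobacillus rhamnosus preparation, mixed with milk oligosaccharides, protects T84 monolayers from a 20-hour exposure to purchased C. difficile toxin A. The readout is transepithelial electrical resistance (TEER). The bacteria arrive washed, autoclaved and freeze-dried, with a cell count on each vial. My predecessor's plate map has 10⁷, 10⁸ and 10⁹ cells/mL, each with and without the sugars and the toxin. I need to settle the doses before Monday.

I'll keep the existing dose series and run the plate as drawn. These densities would worry me with live lactobacilli. Given oligosaccharides and a night in the well, a small live inoculum can multiply thousands of times over. Joint protection can then peak near 10⁵ cfu/mL and disappear above 10⁷, even though the overdosed monolayers look fine without toxin. In that situation I'd titrate tenfold from 10³ to 10⁸ under challenge.

But this material has been autoclaved. It cannot grow or ferment the sugars, so what I pipette in is all the cells will ever see. Dropping to 10⁵ would merely give them very little material. An ordinary dose-response series is the right test.

I'll divide each insert's final TEER by its baseline and compare the challenged groups with toxin alone, keeping untreated and sugar-only wells as controls. Then I'll repeat the plate on separate passages. Dead cells may well give no protection, and if so, I'll report that for the range tested.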